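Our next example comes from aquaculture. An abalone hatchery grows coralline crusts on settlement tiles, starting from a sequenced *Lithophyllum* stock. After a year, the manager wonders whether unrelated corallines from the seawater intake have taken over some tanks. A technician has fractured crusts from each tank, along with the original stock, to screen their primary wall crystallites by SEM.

Make the comparison in the hypothallus, the cells growing directly on the tile. Where that layer has torn away, use the secondary hypothallus spreading over a buried conceptacle.

Why take the trouble? *Lithophyllum* shows regular rhomboidal plates there, whereas its abundant perithallus, and usually its epithallus, can show mere granules. Photograph the handiest patch, and you might discard your own stock as an invader.

In each sample, inspect several cells where filaments adjoin. Leave aside the lumen lining and radial rods, and examine the outermost crystallites with their flat faces toward you. You are seeking rhomboids some 0.3–0.4 µm across. Label every image by tissue. If there is no hypothallus, and epithallial and meristem side walls offer only grains, leave that sample unresolved.

Support for this practice is qualitative, and experience differs among labs, so first verify the contrast between tissues in the original stock. Remember also that other corallines may share these plates. A match is consistent with your stock, but confirming the species takes further characters or DNA.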